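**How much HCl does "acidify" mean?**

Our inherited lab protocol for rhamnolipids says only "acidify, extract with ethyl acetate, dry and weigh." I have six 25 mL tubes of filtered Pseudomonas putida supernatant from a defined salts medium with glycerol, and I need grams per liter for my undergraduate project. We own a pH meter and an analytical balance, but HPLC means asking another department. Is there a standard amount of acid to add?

Go by the meter and aim for pH 3.0. If you slip below it, come back up with NaOH before adding solvent, because more acid is not safer.

Rhamnolipid leaves the water over a broad pH range. Well above or below 3, however, a middle layer tends to form, probably from proteins, and it seems to catch product on the way. You could end up weighing only half of what you made, and extracting the water again would not restore it.

Give each adjusted tube 5 mL of ethyl acetate and half an hour of shaking at about 250 rpm at room temperature. Centrifuge and look between the liquids before drying the clear top layer. If there is a substantial band, save it and flag that weight as probably low.

It is worth requesting a few HPLC runs. Multiply concentration by measured volume for the solvent layer and for the untreated supernatant, then divide the first by the second to get recovery. The pH 3 target has not been widely tested, so if the band persists, compare triplicates at pH 2, 3, 4 and 5.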